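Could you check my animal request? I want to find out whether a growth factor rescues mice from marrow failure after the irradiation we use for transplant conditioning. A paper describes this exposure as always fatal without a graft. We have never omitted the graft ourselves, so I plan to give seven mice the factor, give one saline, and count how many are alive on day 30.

Enlarge the saline group on the assumption that some of its mice will live. If half would recover unaided, your lone control would still die half the time, and a useless factor would seem to rescue three or four mice.

Survival after a supposedly fatal challenge occurs in African green monkeys infected with Malaysia-strain Nipah virus. That doesn't tell us how often irradiation claims fail, but the arithmetic carries over, and you have no local record to lean on.

Count the paper's untreated mice under conditions like yours. If all n died, the one-sided 95% upper limit on survival is 1 − 0.05^(1/n), which is 95% for one mouse. Next, calculate power for Fisher's exact test over plausible saline survival rates, including one half, and choose group sizes that can detect the benefit you care about.

Randomize the mice, irradiate both groups together, and apply identical euthanasia criteria through day 30. Rewrite the request with those numbers, and make the difference between groups your measure of rescue.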